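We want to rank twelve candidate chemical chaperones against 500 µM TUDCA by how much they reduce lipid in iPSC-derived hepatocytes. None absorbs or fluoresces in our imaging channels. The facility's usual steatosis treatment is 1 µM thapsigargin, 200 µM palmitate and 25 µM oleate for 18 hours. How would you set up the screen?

**Best answer:** Optical interference is the standard screening worry, but your compounds' spectra dispose of it. Look instead at the strength of induction. A wide gap between treated and untreated wells can be deceptive, since only part of it may respond to the mechanism being screened.

In that recipe, most of the lipid needs no thapsigargin. Useful chaperones could tie with inert ones and be discarded.

For TUDCA, 200 µM palmitate can erase a rescue evident at 0–50 µM, possibly in part by overloading it. Your candidates may or may not behave likewise, so establish the window first. With oleate at 25 µM, titrate palmitate through 0, 50, 100 and 200 µM, with and without thapsigargin and TUDCA pretreatment. Take the lowest load where thapsigargin clearly raises lipid above fatty acids alone, and confirm TUDCA rescue independently. Screen there, testing each compound without thapsigargin too, and rank by the fraction of thapsigargin-added lipid removed.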